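Dear student,

When does a marker stop identifying its owner? Natural killer cells grown with activated T cells collect the T cell protein CD3 on contact. A cytometer told to reject everything carrying CD3 then throws out genuine killer cells.

Or consider following transplanted cells by PET. Their radioactive metal tag is freed as they die, circulates, and lodges in bone, so the scan exaggerates how many cells persist. Each marker tells you partly about the past.

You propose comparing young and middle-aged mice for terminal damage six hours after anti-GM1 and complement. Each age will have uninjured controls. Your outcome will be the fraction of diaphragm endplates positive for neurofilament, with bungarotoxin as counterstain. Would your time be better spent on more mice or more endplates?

Your count also depends on a molecule that can outlast its owner, and replication cannot remove the resulting overestimate. For CD3 or metal, read neurofilament; for the original cell, read the intact terminal. Here the marker can stay behind as stained fragments, so both ages might appear resistant.

Spend your time first on scoring shape. Use uninjured tissue of each age to define normal irregularity. Blindly sort at least 100 bungarotoxin-selected endplates per mouse into normal, fragmented and absent. Make percentage normal, meaning continuously branched, your primary outcome, with fragmented terminals counted as injured. Then put further effort into mice, which are your replicates.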